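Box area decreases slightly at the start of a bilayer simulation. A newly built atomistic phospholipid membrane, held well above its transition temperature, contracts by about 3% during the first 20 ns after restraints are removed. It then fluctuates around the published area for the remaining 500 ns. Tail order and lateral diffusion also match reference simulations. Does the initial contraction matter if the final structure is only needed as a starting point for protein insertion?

No, that contraction is normal equilibration. Builders place lipids at an estimated area, and a few percent of adjustment is expected once they can pack freely. With 500 ns at the published area and matching order and diffusion, your membrane is ready for insertion.

Use the final frame, or another late one with an area close to the plateau average, and make the molecules whole. Leave the first 50 ns or so out of any averages you report.

Orient the protein using OPM or PPM, and check that the patch leaves at least 3 nm of lipid between periodic copies, with about 1.5 nm of water beyond the protein at each end. Remove lipids according to its footprint in each leaflet, which may mean unequal numbers. Deleting overlapping lipids is usually enough, although a gradual embedding method is better if an irregular protein leaves large gaps. When you resolvate and adjust the ions, clear any water placed among the tails while keeping genuine pore and cavity waters.

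After minimisation, equilibrate with protein heavy atoms restrained at about 1000 kJ/mol/nm², then release them in stages over 10 to 20 ns. Keep the lipid parameters and cutoffs you have just validated, with semi-isotropic pressure coupling. Expect another small area change as the lipids settle around the protein, and allow roughly 50 to 100 ns unrestrained before collecting data.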